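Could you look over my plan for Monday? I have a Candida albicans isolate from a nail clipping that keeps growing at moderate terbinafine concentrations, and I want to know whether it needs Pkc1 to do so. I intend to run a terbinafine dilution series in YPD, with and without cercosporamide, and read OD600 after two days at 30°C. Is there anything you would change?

Replace cercosporamide with staurosporine. Although more selective, cercosporamide can miss Pkc1's contribution with terbinafine and reportedly even protects hypersensitive mutants from it. Its success with other ergosterol inhibitors does not carry over.

Titrate staurosporine alone from about 5 to 1,000 ng/mL and keep the highest dose preserving about 90% of growth. Run your series with and without that dose, dividing blank-corrected readings by their matching terbinafine-free controls. Compatibility evidence is thin, so check that the inhibitor does not improve growth. Greater terbinafine sensitivity supports Pkc1 involvement, but staurosporine hits many kinases, so confirm it genetically.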